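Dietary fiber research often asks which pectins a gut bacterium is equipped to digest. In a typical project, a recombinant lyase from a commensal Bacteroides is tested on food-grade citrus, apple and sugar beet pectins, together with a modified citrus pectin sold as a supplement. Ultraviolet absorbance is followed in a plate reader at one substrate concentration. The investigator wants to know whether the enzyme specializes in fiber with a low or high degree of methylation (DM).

The modified citrus supplement stands out, because such products are deliberately broken into short chains. Even ordinary pectins vary in length, and length can predict lyase activity better than DM. A simple ranking may therefore mistake a response to size for a response to methylation. Evidence for the size effect is correlational, and some enzymes lack it, so test it as follows.

1. Expand the panel to about fifteen pectins, including polygalacturonic acid and different products of similar DM. Leave out rhamnogalacturonans, which have another backbone.

2. Profile each by size-exclusion chromatography with pullulan standards. Note the apparent number-average molecular weight (Mn) and any broad or low-mass peaks. Matching profiles need no size adjustment.

3. Determine galacturonic acid (GalA) colorimetrically. Saponify, quantify methanol and acetate, and express each as a molar percentage of GalA to obtain DM and degree of acetylation (DA).

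4. Collect initial rates at 232–235 nm under uniform conditions, beginning with 0.5 mg/mL pectin, pH 8 and 1 mM calcium.

5. Scale every predictor as z = (value − mean)/SD. Fit rate = b0 + b1·zDM + b2·zDM² + b3·zMn + b4·zGalA + b5·zDA, and weigh the size effect against the methylation effect. The square permits a peak at intermediate DM. If substrates are scarce, drop DA first when it is below about 4%, a level beet pectin usually exceeds.

6. Verify that DM and Mn are not strongly correlated. Refit with each pectin withheld, watching the supplement especially. Extra wells are not extra substrates. With only a handful of products, replace regression with comparisons at similar size.

7. Vary the concentration. Methylation can move Km tenfold or more while affecting Vmax far less, so a preference can vanish or reverse as substrate increases. Assay three pectins of similarly high Mn, near 0, 55 and 80% DM, from 0.01 to 2 mg/mL. Fit v = Vmax·S/(Km + S) and compare Km and Vmax/Km. If a curve does not approach saturation, give only its initial slope, Vmax/Km. Declining rates at the top may reflect thickening by calcium.

8. Graph activity against measured DM, showing each Mn and the assay concentration. Call the enzyme a specialist only when the preference persists after accounting for size and the kinetics concur.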